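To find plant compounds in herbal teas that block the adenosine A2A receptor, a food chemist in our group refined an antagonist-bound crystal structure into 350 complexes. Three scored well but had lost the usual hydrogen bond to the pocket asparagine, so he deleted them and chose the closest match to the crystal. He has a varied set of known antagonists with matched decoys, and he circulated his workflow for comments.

The three deleted models were rejected for a contact made by a ligand that is absent during screening. Their pockets might recognize other scaffolds best, and his closest match might lose to the crystal. He should restore them, cluster roughly 25 top-scoring complexes by interaction fingerprint, and take each cluster's best member, including lone ones. Docking his antagonists and decoys into these and the crystal will show which recovers each family earliest. Evidence that odd poses can win is limited, so he should verify his choice with antagonists left out of the selection.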